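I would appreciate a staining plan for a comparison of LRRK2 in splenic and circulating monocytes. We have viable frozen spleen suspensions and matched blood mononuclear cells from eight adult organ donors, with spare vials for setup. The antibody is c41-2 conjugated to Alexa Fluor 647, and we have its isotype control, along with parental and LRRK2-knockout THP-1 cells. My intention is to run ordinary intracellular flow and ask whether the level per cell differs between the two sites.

Your intended approach suits these samples. Detection of native LRRK2 becomes a concern in mice, whose cultured macrophages contain only about 20 percent of the human amount. Wild-type mouse cells can disappear into knockout background, which is the reason for using Lrrk2-overexpressing BAC transgenics. Your monocytes come from human donors, so you can measure the endogenous protein as planned.

1. Check the antibody on parental and knockout THP-1 cells. Loss of staining in the knockout supports specificity, which an isotype cannot establish.

2. Titrate on spare donor vials. Choose the concentration that gives the clearest monocyte signal over background, and keep it for all samples.

3. Thaw each donor's spleen and blood together, and stain equal cell numbers. This keeps differences between days from appearing as differences between tissues.

4. Apply a fixable viability dye, block Fc receptors, and stain CD45, CD14, CD16 and HLA-DR. Add CD3, CD19, CD56 and CD66b to exclude other lineages.

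5. Fix and permeabilize the cells, then divide each sample between c41-2 and the isotype at the same concentration. Wash both tubes identically.

6. Acquire the paired tissues at the same instrument settings, with single-stain compensation controls. Gate live, single, CD45-positive, lineage-negative, HLA-DR-positive cells, and identify monocyte subsets by CD14 and CD16.

7. Subtract the isotype median from the c41-2 median for each subset in each tissue, treating this as an approximate background correction. Do not subtract the THP-1 knockout value, because a cell line has different autofluorescence from primary cells.

8. Calculate the spleen-minus-blood difference for each subset within each donor, and analyze the eight donors as paired observations. Comparing like subsets prevents a change in monocyte composition from being mistaken for a change in protein per cell.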